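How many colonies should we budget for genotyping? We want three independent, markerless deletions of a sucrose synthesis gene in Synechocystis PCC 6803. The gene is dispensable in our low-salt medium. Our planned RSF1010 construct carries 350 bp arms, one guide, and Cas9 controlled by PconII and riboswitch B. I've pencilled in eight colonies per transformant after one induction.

A sick mutant would be the usual concern, but your medium makes this gene unnecessary.

Your count, however, assumes that a deliberately low-expression tool will be efficient once activated. Designs chosen for their quiet off state can lack the output to act on a large number of targets, and then successes become too rare for a small screen.

The targets here are roughly twenty chromosomes per cell. PconII reportedly gives inefficient editing, probably through a shortage of Cas9, and there is no dependable rate from which to calculate. Eight colonies could easily contain no clean deletion, costing you the whole round.

Change the cassette before fixing the budget. You need sufficient induction as well as little leak, which you get from strong Ptrc, with its 5′ UTR and constant region, followed by tight riboswitch B. Avoid C, which leaks despite its low output. Induce three independent transformants on 0.25 mM theophylline and screen at 10–14 days. Efficiency varies with the edit, but if about a third of survivors carry the deletion, eight green colonies apiece is reasonable. Build in PnrsB driving LVA-tagged MazF, and reserve another plating on nickel, testing about ten colonies per line for plasmid loss.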